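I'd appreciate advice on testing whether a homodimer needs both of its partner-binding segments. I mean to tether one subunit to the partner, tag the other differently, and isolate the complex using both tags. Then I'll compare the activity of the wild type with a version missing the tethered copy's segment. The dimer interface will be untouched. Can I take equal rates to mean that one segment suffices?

You can only if the mutant stays assembled. In MglA–MglB, this kind of deletion partly dismantles the purified complex despite sparing the interface. Freed full-length dimers may mask the loss in GDP release, which stays nearly normal while other assays show a defect.

In case your protein does the same, expose every construct to assay buffer, concentration and temperature for an assay's duration. Gel-filter it and measure each peak's mass or subunit ratio. Compare several activities with the tethered wild type, and base your conclusion on the constructs that remain whole.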